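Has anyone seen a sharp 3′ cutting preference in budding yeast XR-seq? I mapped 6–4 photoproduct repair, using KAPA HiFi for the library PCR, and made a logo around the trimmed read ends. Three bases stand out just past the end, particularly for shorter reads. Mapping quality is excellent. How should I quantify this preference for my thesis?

Compare those three bases with the start of your 3′ adapter first. Fragments that missed ligation can amplify by mispriming on adapter-like insert bases. Trimming removes them, leaving shortened reads that map perfectly beside a false motif.

For each length, divide the fraction of strand-corrected downstream triplets matching the adapter's start by the product of the three background base frequencies. If short reads show clear enrichment, discard matches at every length, without extending them, and exclude matching background sites. Then redraw your logo. Dropping only short reads leaves affected longer ones behind.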